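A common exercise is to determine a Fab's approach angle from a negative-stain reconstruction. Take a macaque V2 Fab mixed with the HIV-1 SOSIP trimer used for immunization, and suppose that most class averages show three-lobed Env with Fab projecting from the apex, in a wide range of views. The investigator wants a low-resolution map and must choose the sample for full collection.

Whether a V2 Fab is seen on whole trimers can depend on the Env it is paired with. Some appear exclusively on single protomers of one HIV-1 or SIV Env, with the remaining trimers unoccupied, yet bind another trimer intact. That picture warrants imaging on stabilized CH505.N156Q SOSIP before any claim of destruction, especially when loss of the N156 glycan improves neutralization. The change brings its own checks of PGT145 binding before purification and trimer integrity before mixing, because some N156 mutants are deficient in both.

Here, the Fab already sits on three-lobed particles in most classes. The complex needed for the map exists, and changing Env would cost time while moving the work away from the immunogen of interest.

Ordinary processing therefore applies. Discard debris by two-dimensional classification, separate Fab occupancies in three dimensions, refine the best class, and dock Env and Fab models to measure the angle against the trimer axis. Collect the full dataset from the present sample.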